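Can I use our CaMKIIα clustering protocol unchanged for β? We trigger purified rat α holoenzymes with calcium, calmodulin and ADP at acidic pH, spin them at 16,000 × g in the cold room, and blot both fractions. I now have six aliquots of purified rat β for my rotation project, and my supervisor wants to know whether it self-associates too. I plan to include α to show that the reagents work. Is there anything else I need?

Reusing the microcentrifuge spin is the natural plan, but it can give you a false negative. Induced β clusters mostly remain in the supernatant at 16,000 × g, possibly because the longer β linkers make them smaller or less compact. Your α tube could work beautifully without showing that the spin catches β. Book an ultracentrifuge and proceed as follows.

1. Clear the stock at 100,000 × g for 45 min at 4 °C and keep the supernatant. Gentler clearing can leave old aggregates that would pellet later.
2. Mix 0.5 µM kinase with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4. Leave it for 5 min at room temperature.
3. Alongside it, make controls at pH 7.4 with EGTA and without calcium, calmodulin or ADP.
4. Spin equal volumes at **100,000 × g for 30 min at 4 °C**. This is the change that matters most.
5. Quantify kinase in the pellet (P) and supernatant (S). Report P/(P + S) for induced and control samples, plus the ratio of those fractions.
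6. Spin a parallel set at 16,000 × g, with α as the positive control.

An induced increase at both forces points to large clusters. An increase only at the higher force suggests smaller or less dense ones, although that is an inference from pelleting. Expect β to respond less than α even at high speed.

Some free holoenzyme will come down too, but your controls measure that background, whereas nothing corrects for clusters you failed to collect. If the controls mostly pellet, recheck the stock and try a shorter spin. These settings are not a proven optimum, so check them with your rotor and volume. Finally, keep the isoforms in separate tubes, since α can carry β into the pellet.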